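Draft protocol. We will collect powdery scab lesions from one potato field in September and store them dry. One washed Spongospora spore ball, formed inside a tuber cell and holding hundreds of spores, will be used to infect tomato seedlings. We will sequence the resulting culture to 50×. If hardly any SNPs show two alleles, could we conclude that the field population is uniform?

Comments. Your hundreds of individuals all developed in one enclosure. Such a group may descend from very few founders, so its size says little about how much variety it has sampled. A spore ball could therefore look uniform even in a diverse field, and you would underestimate that diversity.

For Spongospora this is only a suspicion. In its relative, the clubroot organism, all the spores from one intact, washed canola cell usually yield a nearly pure isolate, probably because one genotype dominates the cell. Such isolates establish far more reliably than single spores and, once verified, suit resistance testing. Find out whether yours behave similarly:

1. Reserve spores pooled from many lesions, and raise several cultures from separate washed balls.
2. Sequence the pool and cultures to at least 40×, with identical filters that retain mixed calls.
3. Divide mixed SNPs by all called SNPs. If the pool is mixed and a culture scores about 1% or less, report a nearly pure isolate from a diverse field.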